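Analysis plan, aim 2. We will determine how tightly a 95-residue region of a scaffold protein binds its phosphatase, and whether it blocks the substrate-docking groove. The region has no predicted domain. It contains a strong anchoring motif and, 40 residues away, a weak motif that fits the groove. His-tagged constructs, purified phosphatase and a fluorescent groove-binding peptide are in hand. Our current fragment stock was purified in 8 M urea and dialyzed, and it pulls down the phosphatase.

Primary estimates will come from fragment purified cold, without denaturant. Local structure may align the motifs, dialysis may not restore it, and the anchor would still support a pull-down. A weak-motif deletion will be prepared identically.

We will measure overall affinity without washes and, separately, fit a competition constant from displacement of the groove probe. Similar constants, with weaker binding by the deletion, will indicate cooperation. Much weaker competition will indicate poor groove occupancy. Because evidence for such damage is limited, we will compare both stocks by competition before using the old one.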